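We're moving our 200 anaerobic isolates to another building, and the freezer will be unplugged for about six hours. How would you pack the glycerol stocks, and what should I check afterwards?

Move them on dry ice, or better still into a running −80 °C freezer at the destination. I wouldn't leave them in the unplugged freezer, which may also need many hours to cool again.

1. Beforehand, photograph the box layouts, arrange backup freezer space and check local transport rules. Move any duplicates separately.
2. Your 200 vials should fill about three boxes. Allow 10 to 15 kg of dry ice for a thick polystyrene shipper, enough to cover an overnight delay.
3. Check the caps, secure the lids and seal the boxes in bags with absorbent material. Transfer them quickly, with dry ice below, around and above, and include a logger rated for −80 °C.
4. Leave the shipper able to vent, wear insulated gloves and avoid enclosed cars or riding in lifts with it.
5. Reload only once the freezer has held temperature for several hours, ideally the next morning, and test its alarm.

Afterwards, check the inventory, caps and temperature log. If dry ice remains and the vials stayed frozen, they should be fine. For reassurance, revive about ten, including your most fragile strains, by scraping the frozen surface onto prereduced medium in the chamber. If any vials thawed, culture those promptly and make fresh stocks.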